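# Depleting macaque lymphocytes with an AAV-delivered mouse antibody

In rhesus macaques, one intramuscular AAV9 dose encoding mouse variable domains on rhesus IgG1 depletes KIR3DL01-positive NK cells for months without immunosuppressive drugs. Expect about 99% depletion in blood within two weeks and roughly 90% in lymph nodes and gut within three. Blood CD8 T cells carrying the target disappear too. The loss is not simply receptor masking, although antibody-coated cells can appear briefly at week one.

Anti-drug antibodies (ADA) often abolish expression of vectored, simianized human HIV antibodies, so concern is justified there. It is tempting to assume that mouse domains therefore require framework grafting or immunosuppression. They do not always, and grafting is no guarantee, since even rhesus-derived antibodies can provoke ADA. An early ADA rise need not mean failure. With this chimera, ADA peaks at a few µg/mL IgG equivalents around week seven and then declines, while serum antibody peaks around week six and settles by week 13 at roughly 10–170 µg/mL.

This is known for one antibody against about 15% of blood NK cells, in animals infected with SIV from week five. Why ADA stays low is not established. Limited somatic mutation, miR-142 silencing in antigen-presenting cells, or tolerance from sustained exposure might explain it. So might SIV-weakened immunity, in which case expression could fail in healthy animals. Other mouse antibodies, abundant targets, and long-term depletion in uninfected animals are untested.

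The following design works, though it is not proven better than alternatives.

1. Fuse the unchanged mouse variable domains to rhesus constant regions, using IgG1 with the M428L/N434S substitutions. Add a C-terminal rhodopsin (C9) tag to the heavy chain for serum ELISA and for detecting coated cells.
2. Use a CMV enhancer/chicken β-actin promoter, a furin site and P2A between the chains, and three tandem miR-142 target sites in the 3′ untranslated region.
3. Choose the best-expressing combination of native and codon-optimized chains.
4. Select AAV9-seronegative animals whose target allotypes all bind the antibody.
5. Inject 3 × 10^12 genome copies/kg in PBS across six sites of 0.5 mL each, two apiece in deltoid, quadriceps and biceps.

Pilot two or three animals with your planned infection status, following serum antibody, ADA, target counts and tag staining through week 13. If antibody plateaus and targets stay absent, proceed. If antibody collapses as ADA rises, try another clone, grafting or immunosuppression. If neither antibody nor ADA appears, check the vector. If tag-positive cells persist, try another antibody.

If you cannot run a pilot, use the simple chimera with its miR-142 sites, monitor every animal throughout, and reserve grafting or immunosuppression for ADA-driven failure.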